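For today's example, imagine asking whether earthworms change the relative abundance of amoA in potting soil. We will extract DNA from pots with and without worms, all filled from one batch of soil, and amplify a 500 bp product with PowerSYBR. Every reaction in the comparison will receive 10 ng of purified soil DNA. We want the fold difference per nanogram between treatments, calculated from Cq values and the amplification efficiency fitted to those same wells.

A Cq arises when repeated multiplication brings the product to a fluorescence threshold. The more target you start with, the sooner it gets there. Turning a difference in cycles into a ratio therefore requires the wells being compared to multiply alike.

With long amplicons in PowerSYBR, that requirement fails when some wells hold very little total DNA. Plasmid standards in water amplify less efficiently than soil extracts, and counts read from them are inflated. That is when we add carrier DNA to the master mix.

Look at what goes into our wells, though. Each gets 10 ng of soil DNA, and the efficiency comes from those very reactions. No DNA-poor well enters the calculation. Even if one treatment has far fewer amoA copies, its total DNA is the same, so this mismatch has no way to arise.

We therefore use the ordinary mix and the ordinary formula. Take the mean fitted amplification factor per cycle, A, and report the fold difference as A raised to the mean Cq without worms minus the mean Cq with worms.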